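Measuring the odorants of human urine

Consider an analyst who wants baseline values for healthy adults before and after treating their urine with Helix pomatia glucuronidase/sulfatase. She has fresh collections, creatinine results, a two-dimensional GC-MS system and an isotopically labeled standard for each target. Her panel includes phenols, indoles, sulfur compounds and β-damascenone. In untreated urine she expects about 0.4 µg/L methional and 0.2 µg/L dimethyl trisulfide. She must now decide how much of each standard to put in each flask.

The amounts should follow how much each odorant actually increases on treatment. Chemical intuition suggests that a molecule with nowhere to attach glucuronic acid or sulfate will be unaffected, yet several such odorants increase by an order of magnitude or more. A spike based on that intuition puts the sample beyond the calibration curve. The following round multipliers are better starting points.

| Odorant | Multiplier |
|---|---|
| Skatole | 3 |
| Methional, vanillin | 10 |
| Dimethyl trisulfide | 15 |
| 4-Ethylguaiacol, 4-vinylguaiacol | 25 |
| β-Damascenone | 30 |
| Indole, guaiacol | 600 |

First, prepare two standard mixtures. For untreated urine, the spike in nanograms equals the expected concentration in µg/L times the urine volume in milliliters. For treated urine, apply the multiplier as well. Our analyst's 50 mL untreated aliquot needs 20 ng of labeled methional and 10 ng of labeled trisulfide. Her treated aliquot, though only 10 mL, needs 40 ng and 30 ng.

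Second, mix that 10 mL with 10 mL of acetate buffer and 0.2 mL of enzyme (at least 100,000 units/mL). Hold it at pH 5 and 37 °C for 15 hours. Add the standards afterward, since earlier addition may alter results for reactive compounds. Stir each spiked aliquot with dichloromethane for 30 minutes and isolate the volatiles by solvent-assisted flavor evaporation.

Third, calibrate analyte-to-standard ratios from 1:5 to 5:1, run several individual urines, and refine the spikes toward equality. Donors can differ nearly a hundredfold, so allow for reruns. The multipliers are tentative, particularly for damascenone and the substituted guaiacols, and must be redetermined for other enzymes, conditions, diets or patient groups.

Fourth, recheck peak purity, because treatment can obscure traces such as oct-1-en-3-one. Investigate surprising increases with enzyme-free urine, enzyme in buffered water and an azide-containing digest.

Finally, normalize to creatinine. Describe gains in methional, trisulfide and damascenone as released or formed by treatment, because no precursors have been identified.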